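Give every candidate identical conditions, and you favour those that happen to like them. Take fungal glutathione transferases cleaving a fluorescent ester. Glutathione, their usual partner, speeds some up and makes others undetectable, probably by competing with the ester. Screen only with it, and you throw away working enzymes. You find those by changing the condition.

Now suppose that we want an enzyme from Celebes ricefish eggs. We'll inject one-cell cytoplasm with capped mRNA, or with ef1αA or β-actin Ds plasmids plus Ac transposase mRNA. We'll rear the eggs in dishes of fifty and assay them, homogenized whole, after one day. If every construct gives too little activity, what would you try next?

Notice what all those attempts have in common. Our constructs are the transferases, and the injection site is our glutathione, adopted by habit. It targets the embryo, yet we harvest everything. We might abandon a construct that would flourish elsewhere in the egg.

In Japanese medaka, that construct is ef1αA. All three roughly tie in cytoplasm, but it alone gains substantially in yolk, about 3.5-fold, with modestly lower survival. We can only suspect the same of a relative. So retest all three at both sites, giving 2–4 nL and using 10 ng/µL plasmid with 100 ng/µL Ac mRNA. Then choose the pairing with the most lysate activity per egg injected.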